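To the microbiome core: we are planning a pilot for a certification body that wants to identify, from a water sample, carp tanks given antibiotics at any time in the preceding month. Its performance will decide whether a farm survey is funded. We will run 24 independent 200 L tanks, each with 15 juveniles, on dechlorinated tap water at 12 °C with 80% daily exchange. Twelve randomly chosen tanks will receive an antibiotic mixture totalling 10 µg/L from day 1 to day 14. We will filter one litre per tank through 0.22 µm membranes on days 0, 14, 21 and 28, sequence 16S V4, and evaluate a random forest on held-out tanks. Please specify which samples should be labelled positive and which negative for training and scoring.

The certification body wants to know whether a tank was given antibiotics in the preceding month, so I need labels that follow treatment history. My first temptation is to call only day 14 positive, because the drug washes out quickly. With 80% daily exchange, a week leaves roughly one part in 80,000, ignoring release from fish and surfaces. But days 21 and 28 are only seven and fourteen days after the last dose, well inside the month. The community may have recovered by then, yet calling those samples negative, or dropping them, would reward a test for missing exactly the tanks it is meant to catch.

Could I label everything from a treated tank positive? The day 0 samples precede dosing, so that would teach the model that untreated water is treated. They must be negative. Nor should I label by whether the community visibly changed. The dose is low and the signal may be weak, but that is what the pilot has to measure.

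Time could also mislead me, since tanks mature and every positive comes from a later date. Randomised controls sampled on the same days deal with that, provided easy day 0 negatives do not flatter a pooled score. Repeated samples from a tank could leak its identity, but holding out whole tanks already prevents that.

What remains is that pooled accuracy could be driven by day 14, when the drug is still present, while detection after withdrawal is poor. The design also stops two weeks after dosing, so even success would leave the rest of the month untested.

I would label the twelve treated tanks positive on days 14, 21 and 28, giving 36 samples. The negatives are all 24 tanks on day 0 and the twelve controls on days 14, 21 and 28, giving 60. I am confident in using those labels for both training and scoring. I would report sensitivity and specificity separately for each day against same-day controls, and add a sampling of all tanks around day 43, with treated tanks still positive, before funding rests on a full-month claim.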